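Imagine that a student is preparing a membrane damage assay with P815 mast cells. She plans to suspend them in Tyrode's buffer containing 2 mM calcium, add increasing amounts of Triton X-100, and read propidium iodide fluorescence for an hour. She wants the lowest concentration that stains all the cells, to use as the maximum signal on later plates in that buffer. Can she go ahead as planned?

You may recognise these cells and this buffer from work on farnesyl pyrophosphate, or FPP. That lipid needs calcium to kill them, and yet it can take several times more of it in physiological buffer than in plain saline with calcium added last. The explanation might be precipitation with calcium, or it might be greater sensitivity in saline. So when FPP is scarce or cells seem resistant to it, we try ten minutes in calcium-free saline and then add CaCl₂ to 2 mM.

Now look at what our student is pipetting. Triton X-100 is a nonionic detergent. It dissolves membranes directly, needs no calcium to do so, and has no pyrophosphate group to form a calcium salt. There is no reaction for a late calcium addition to start. She also wants a concentration that works in Tyrode's, so that is where she should measure it.

She should add the detergent straight to her usual buffer, include untreated wells, and choose the lowest concentration that reliably reaches the fluorescence plateau.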